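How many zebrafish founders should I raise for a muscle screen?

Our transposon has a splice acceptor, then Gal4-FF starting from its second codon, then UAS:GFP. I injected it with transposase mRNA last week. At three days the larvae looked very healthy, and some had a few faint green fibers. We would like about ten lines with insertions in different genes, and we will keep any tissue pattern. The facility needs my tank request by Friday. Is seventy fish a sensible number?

Your Gal4-FF starts at codon two, so it can only be made as a fusion to a trapped protein. An attenuated activator in that position, expressed at endogenous levels, probably falls below detection. Your faint fibers are a warning that seventy founders could give nothing, and more may not help.

Rebuild with Gal4-VP16. It is toxic when overexpressed, but even bright fusion lines can be overtly normal. The evidence is from a single backbone, so compare the two in yours:

1. Inject about 25 pg of each plasmid, with and without 25 pg of transposase mRNA.
2. Image at three days without changing settings. Embryos lacking transposase should be dark. With it, nearly all should have fluorescent cells, and 20–30% should be bright or broadly labeled.
3. Abandon Gal4-FF if it is dimmer, and raise the brightest 20–30% of the Gal4-VP16 batch.

Budget roughly seven founders per line, which makes seventy reasonable after the swap, and revise that from your first crosses. Use a red UAS tester, since true gene traps will activate both colors.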